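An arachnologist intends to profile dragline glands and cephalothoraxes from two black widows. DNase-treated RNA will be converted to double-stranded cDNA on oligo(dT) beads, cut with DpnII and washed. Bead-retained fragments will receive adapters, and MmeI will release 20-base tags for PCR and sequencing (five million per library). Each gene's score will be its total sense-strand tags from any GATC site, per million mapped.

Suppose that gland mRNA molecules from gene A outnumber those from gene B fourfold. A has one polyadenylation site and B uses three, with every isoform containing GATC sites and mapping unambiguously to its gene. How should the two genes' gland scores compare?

Gene A should score about four times as high as gene B. That could fail if B's three polyadenylation sites gave it more tags per transcript. However, each molecule has only one poly(A) tail, and after DpnII digestion and washing, only the fragment from its last GATC to that tail remains on the bead. Each molecule therefore yields at most one tag. B's isoforms may produce up to three different tag sequences, but these divide its count, and summing by gene restores the total. Scaling per million applies the same factor to both genes. The expected A:B ratio remains about 4:1.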